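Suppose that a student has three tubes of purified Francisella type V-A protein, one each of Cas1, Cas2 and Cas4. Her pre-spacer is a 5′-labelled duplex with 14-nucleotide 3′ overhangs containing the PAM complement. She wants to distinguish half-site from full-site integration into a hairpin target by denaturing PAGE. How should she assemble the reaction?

The substrate needs processing by one enzyme before another can use it. In such a sequence the order of addition can matter, because the later enzyme may hinder the earlier. Here Cas4 processes and Cas1–Cas2 integrates, and adding them together would leave her no products to classify.

Separately purified Cas1 blocks this Cas4, possibly by binding it or by shielding the DNA, so Cas4 must act first. In magnesium buffer containing 1 mM DTT, she should incubate 10 nM pre-spacer with about 5 µM Cas4 for 30 minutes at 18 °C, adjusting dose and time so that shortened DNA survives. She should then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, incubate for 30 minutes at 30 °C, and stop with EDTA and proteinase K.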